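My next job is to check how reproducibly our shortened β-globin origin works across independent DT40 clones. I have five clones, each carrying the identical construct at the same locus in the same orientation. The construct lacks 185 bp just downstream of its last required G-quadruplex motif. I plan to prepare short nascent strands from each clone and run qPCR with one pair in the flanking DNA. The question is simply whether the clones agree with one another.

That deletion makes me pause, because it brings the flanking amplicon nearer the motifs. In DT40, a shortened β-globin origin measured less than 200 bp closer looks about twice as strong as it does at the original spacing. If I were comparing these clones with the full-length parent, I would need an amplicon about 185 bp further out for the shortened version.

But every line in this comparison has the same deletion. Counting from the last required motif to the amplicon gives one distance for all five. Whatever that position contributes to the signal, it contributes in every clone, so spacing cannot account for disagreement among them. New primers would add nothing to this question.

I will calibrate the pair on each clone's genomic DNA, process the nascent strands alike, and compare the variation between clones with the scatter between replicate preparations. I'll write the amplicon's distance beside the results so that it is clear where they were measured. One shared pair is the right design, and I'm going ahead with it.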